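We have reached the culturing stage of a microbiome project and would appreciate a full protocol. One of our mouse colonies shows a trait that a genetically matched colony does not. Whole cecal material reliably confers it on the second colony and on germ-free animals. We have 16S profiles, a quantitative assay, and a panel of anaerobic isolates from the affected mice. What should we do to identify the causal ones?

Most people would put each isolate into the recipients that responded to cecal material. However, that material brought its own community. A lone isolate must find room and any partners it needs, so a real driver can look inactive in both kinds of recipient. Screen instead in affected-colony mice that have lost the trait through antibiotic treatment, where partners may survive or regrow.

1. Pilot antibiotics in affected mice, beginning with vancomycin at 0.25 g/L in drinking water for two weeks. Choose one that removes the trait, and confirm by sequencing that it depletes your candidates while leaving other residents.
2. Check that the trait remains suppressed off the drug for the entire experiment.
3. End treatment and gavage one isolate per group daily for eight days. Each day, pellet 10 mL of a 48-hour anaerobic culture, resuspend it in 1 mL of saline, and give 200 µL per mouse. Then start any diet or challenge.
4. Take all controls from the affected colony. Give saline to untreated mice to define the full trait, and to treated mice to define the baseline. Give further treated groups an unrelated commensal to test specificity, or the pooled panel to see whether it can restore the trait.
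5. Compare each isolate with the baseline, and report (isolate − baseline) / (untreated − baseline). Zero means no restoration and one means complete restoration. Sequence feces to see whether the community also shifts back.
6. Move hits into germ-free and unaffected mice to ask whether they act alone. A negative there suggests that context matters and does not cancel the finding.

The evidence for this approach is limited to one trait and does not cleanly distinguish absent partners from poor engraftment, so replicate your hits and measure colonization. If no antibiotic gives lasting suppression, use pools and leave-one-out mixtures in unaffected mice, and regard single-isolate negatives as inconclusive.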